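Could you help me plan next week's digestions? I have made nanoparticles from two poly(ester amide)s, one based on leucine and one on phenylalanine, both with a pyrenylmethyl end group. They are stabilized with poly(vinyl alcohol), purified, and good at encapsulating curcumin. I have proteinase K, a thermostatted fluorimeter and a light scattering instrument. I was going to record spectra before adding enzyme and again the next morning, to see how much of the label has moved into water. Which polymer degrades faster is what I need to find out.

Record a full time course, and expect the third-to-first band ratio to rise. Although your particles hold curcumin, their label will probably report water-like surroundings from the outset, at about 0.61. Degradation lifts this to roughly 0.67–0.69, after which it can slip back toward 0.65, possibly because fragments aggregate. A morning reading could therefore make the faster polymer look slower.

1. Prepare replicate cuvettes of drug-free particles at about 6.5 µg/mL in water, including enzyme-free controls. Take every reading at 37 °C.
2. Excite at 339 nm and scan 350–450 nm in fine steps, with excitation and emission bandwidths of 2.5 and 5 nm. Calculate R = I(387 nm)/I(376 nm), checking the maxima for small shifts. The intact particles give R(0).
3. Hydrolyse a portion of each in 2 mM NaOH for 24 hours at 37 °C. The evidence covers only a few related polymers, so use this to establish your own direction and range.
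4. Add proteinase K to 167 µg/mL. Confirm that neither enzyme nor base shifts R immediately.
5. Scan every few minutes at first, then regularly until R levels off. The maximum may take from about an hour to much of a day.
6. Calculate ΔR = R(t) − R(0). A rise of 0.03–0.08 that is absent from the controls indicates degradation. Three replicate standard deviations is a sensible threshold, though it is unvalidated.
7. Compare the times at which R peaks. The earlier peak identifies the faster polymer. Do not turn R into percent degraded or call the later decline recovery.
8. Follow the scattering count rate in parallel at fixed detector settings. Expect roughly a third to remain at the peak, which therefore does not mark completion. Disregard late size estimates, when correlation functions become noisy, and confirm cleavage by mass spectrometry.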